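When carbon disappears from a flask, have microbes eaten it? A standard sludge test assumes so, and scores every fall in dissolved carbon as biodegradation. But polymer fragments can leave solution uneaten, probably by sticking to sludge or glass. You need oxygen uptake to tell. Any readout with several contributors flatters the one you name it after.

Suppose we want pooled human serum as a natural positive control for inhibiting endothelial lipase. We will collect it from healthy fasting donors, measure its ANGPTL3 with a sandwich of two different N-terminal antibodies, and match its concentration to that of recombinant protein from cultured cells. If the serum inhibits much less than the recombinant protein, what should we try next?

Before you blame the lipase, notice that we matched a total while caring about one activity. Whatever else feeds that total gets credit for work it never does. Our sandwich corresponds to the carbon reading, and ANGPTL3 monomer to the uneaten fragments. Inhibition requires trimers, which dominate the recombinant protein, whereas most serum ANGPTL3 appears to be inactive full-length monomer. Expect the sandwich to overstate serum trimers more than twofold. We could discard a perfectly good pool as degraded.

So next, measure the trimers. Biotinylate one portion of an N-terminal monoclonal for capture, and label another portion for detection. A captured monomer has no second site to offer. Calibrate with wild-type protein checked by blue native PAGE. Then fractionate serum by size, looking for one early peak, and spike it separately with wild type and the trimerisation-defective mutant L124A. Only wild type should appreciably raise that peak. Once the assay passes, repeat your comparison at matched trimer concentrations.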